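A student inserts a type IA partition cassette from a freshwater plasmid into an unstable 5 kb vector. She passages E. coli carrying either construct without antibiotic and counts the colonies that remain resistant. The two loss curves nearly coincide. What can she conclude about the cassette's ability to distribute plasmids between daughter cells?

Assuming equal growth rates, retention after g generations is approximately (1 − p)^g, where p is the fraction of daughters losing the plasmid. Partition lowers p, but ParB spreading from parS can silence replication genes and raise it. Matching curves may therefore conceal opposing effects.

To isolate partition, confine ParB by flanking the cassette with lac operators, leaving backbone genes outside. Blocking requires occupied operators, and occupancy requires plentiful LacI. Hence she must also put lacIq on the vector and omit inducers. Evidence for blocking is indirect, so she should compare both constructs with and without lacIq.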